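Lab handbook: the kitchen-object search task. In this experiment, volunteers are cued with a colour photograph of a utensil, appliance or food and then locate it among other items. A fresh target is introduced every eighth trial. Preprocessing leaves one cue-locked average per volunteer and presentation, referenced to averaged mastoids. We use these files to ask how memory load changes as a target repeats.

These waveforms arise from photographs, which tend to evoke a late negativity that fades with repetition, raising voltage.

1. Collapse presentations, inspect Fz, Cz and Pz, and map 475–700 ms, because timing alone cannot identify a component.
2. If it is negative and frontocentral, score signed mean Cz voltage and read rises as a shrinking slow wave. Calling it a late positive component would falsely imply mounting load.
3. Measure the N2 (200–250 ms) and N400 (350–450 ms) separately, because they track novelty and familiarity.
4. Check performance, because the link to load remains tentative.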